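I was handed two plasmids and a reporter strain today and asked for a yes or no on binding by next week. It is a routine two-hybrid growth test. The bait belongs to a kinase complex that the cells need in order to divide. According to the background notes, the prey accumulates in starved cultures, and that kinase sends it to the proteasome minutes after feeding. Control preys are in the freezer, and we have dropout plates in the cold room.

A quick "no" from those plates could mistake missing prey for missing affinity, since plating is feeding. Could I block the kinase? Enough inhibitor would probably stop my colonies too. I'll block the proteasome instead, pouring fresh agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS to get the drug in. I'll spot the pair and controls on that and on DMSO/SDS agar, then look for growth above the negative control after three days at 30°C. The dose is not well established, so I need a blot showing prey accumulation before reporting any negative.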